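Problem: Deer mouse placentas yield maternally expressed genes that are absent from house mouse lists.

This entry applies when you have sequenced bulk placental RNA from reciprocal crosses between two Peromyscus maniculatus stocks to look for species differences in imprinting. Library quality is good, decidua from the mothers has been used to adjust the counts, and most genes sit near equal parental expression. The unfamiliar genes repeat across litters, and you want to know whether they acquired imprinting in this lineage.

Possible cause: The transcripts may come from the mother's cells lining the invasion site. That thin layer travels with the placenta but is a minor part of the decidual sample. The adjustment consequently works for most genes and fails for those particular to the layer. Large, repeatable maternal bias is compatible with this cause, even for genes enriched in neither decidua nor blood.

Remedy: Check the calculations in steps 1 to 4, but rely on steps 5 and 6 for the verdict.

1. Recompute autosomal bias as one stock's allele proportion under maternal transmission minus its proportion under paternal transmission.
2. Obtain r by dividing expression in genotype-matched decidua by expression in placenta. Estimate contamination c from expected biallelic genes, for which bias is roughly c × r, and take c × r off each gene's value.
3. Accept only significant, replicated absolute values of 0.4 or greater. Reject genes with r above 3 and unfamiliar candidates enriched in blood. Repeat for unfamiliar maternal genes with your worst-case c and a tighter limit, such as 0.7.
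4. Check direction and methylation against known imprinted genes. An almost wholly maternal list with few parent-specific methylation marks nearby is a warning, although some true imprints lack such marks.
5. Hybridize probes to intact implantation sites. Maternal signal next to invasive trophoblast means the bulk ratio cannot answer your question, whether or not fetal cells are also positive.
6. Assay the alleles in trophoblast cultures or individual cells of verified fetal genotype. Where practical, embryo transfer to a genetically distinguishable mother also separates the sources.

Reporting: Keep untested genes out of the species comparison. State that their tissue bias may reflect maternal interface cells or imprinting, and that trophoblast allele use is undetermined. Direct evidence for this artifact is limited and comes from house mice, so check its extent in your own sections.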